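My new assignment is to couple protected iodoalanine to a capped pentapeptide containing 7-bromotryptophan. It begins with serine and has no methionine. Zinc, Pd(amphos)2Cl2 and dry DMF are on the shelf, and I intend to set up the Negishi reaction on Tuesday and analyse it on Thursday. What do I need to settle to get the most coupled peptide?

The solvent comes first. Reaching for that DMF would be a mistake, because these 7-bromo pentapeptides barely dissolve in it and often give little product. I might then wrongly blame the serine. In DMSO the peptide dissolves and couples, and I can expect just under half of it to end up as product. Some will debrominate, so on Thursday I must count that separately. On Tuesday I will dissolve the peptide in neat anhydrous DMSO, bubble argon through for 30 minutes, and couple in that solvent at 40 °C for 48 hours.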